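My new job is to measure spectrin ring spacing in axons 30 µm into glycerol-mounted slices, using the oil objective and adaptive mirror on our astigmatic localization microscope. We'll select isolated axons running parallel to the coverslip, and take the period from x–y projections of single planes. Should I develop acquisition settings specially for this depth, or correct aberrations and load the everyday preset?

This takes a surface setting well into tissue, where leftover distortion can weaken the shape cue for height. I do expect that here: higher-order spherical aberration will round the spots and compress z. For a 3D reconstruction, I would need simulations to tell me how much extra astigmatism to apply.

But that error can only spoil an answer that uses z. My period comes from spot centres along an axon lying in the image plane, and projection discards the heights. Squashing the rings vertically leaves them just as far apart along the axon, and I have no planes to stitch. I'll therefore correct aberrations as usual, load the everyday preset, and measure the spacing from the lateral coordinates.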